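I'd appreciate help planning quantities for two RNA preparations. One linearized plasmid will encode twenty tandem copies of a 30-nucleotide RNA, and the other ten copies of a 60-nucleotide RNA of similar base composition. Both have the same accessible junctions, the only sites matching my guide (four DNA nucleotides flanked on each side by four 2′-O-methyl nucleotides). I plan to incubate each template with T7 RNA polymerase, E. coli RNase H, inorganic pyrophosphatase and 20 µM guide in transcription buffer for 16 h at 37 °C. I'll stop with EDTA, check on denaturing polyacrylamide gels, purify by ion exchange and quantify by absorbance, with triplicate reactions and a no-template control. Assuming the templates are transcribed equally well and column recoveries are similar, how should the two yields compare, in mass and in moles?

Both templates encode 600 nucleotides of repeats, so equal transcription gives essentially the same mass of precursor. With similar base composition, they also draw on the nucleotide pool equally. The question is whether processing treats them alike.

I would first consider whether RNase H works well enough during transcription. It needs magnesium, a mildly alkaline pH and reducing conditions, which ordinary T7 buffer provides, and pyrophosphatase helps keep magnesium from precipitating. The guide directs cleavage of the RNA without harming the plasmid. Any slowdown would not cancel perfectly, since the 30-mer needs twice as many cuts per unit mass, but it would have to leave junctions uncut after 16 h to matter. With accessible sites and adequate enzyme, that is unlikely, and your gel would show it as a ladder of multimers.

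The same asymmetry applies to the guide. At an illustrative yield of 2 mg/ml, you would have roughly 200 µM of 30-mer or 100 µM of 60-mer, both well above 20 µM. If the guide were consumed, it would cap both at the same molar yield. However, it survives cleavage, and the short paired fragments readily dissociate at 37 °C. Roughly ten and five turnovers overnight are modest demands.

Finally, absorbance per nucleotide depends on folding, so the two products may differ by several percent or somewhat more at equal mass. That will not obscure a twofold difference. Use each sequence's own extinction coefficient, ideally measuring denatured or hydrolysed samples if you need precision.

Plan on approximately equal masses and about twice as many moles of the 30-mer. Each milligram is roughly 100 nmol of the 30-mer or 50 nmol of the 60-mer. This assumes that junctions also flank the outermost repeats; otherwise, losing terminal copies would slightly favour the 30-mer. For equal molar amounts, double the 60-mer reaction volume.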